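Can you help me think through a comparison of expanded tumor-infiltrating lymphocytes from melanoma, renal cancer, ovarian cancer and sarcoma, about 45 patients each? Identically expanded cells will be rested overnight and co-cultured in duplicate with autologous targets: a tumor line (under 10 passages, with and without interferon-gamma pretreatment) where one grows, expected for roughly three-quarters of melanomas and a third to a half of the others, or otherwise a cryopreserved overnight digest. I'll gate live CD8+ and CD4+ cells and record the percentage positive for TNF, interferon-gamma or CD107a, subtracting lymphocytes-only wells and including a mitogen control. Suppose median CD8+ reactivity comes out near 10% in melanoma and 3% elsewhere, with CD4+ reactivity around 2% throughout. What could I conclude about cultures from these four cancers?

The assay counts cells that respond to the target you supply, so it depends on the target as well as the lymphocytes. A line provides nearly pure, healthy tumor cells, and interferon-gamma pretreatment raises their HLA expression. A thawed digest contains a variable fraction of viable tumor among stroma and leukocytes, so it can understimulate CD8+ cells. It also contains class II-positive antigen-presenting cells, which may reveal CD4+ responses that a line misses.

That would matter less if all four cancers had the same mix of targets. Here, about a quarter of melanomas will use digests, against half to two-thirds of the others. The melanoma median will therefore mostly reflect lines, while the other medians will lean toward digests. As an illustration, if every cancer read about 11% against lines and 2–3% against digests, you could get close to your result with no difference between the cultures. The real target effect may be smaller, but it probably pushes in the direction of your gap. Neither background subtraction nor the mitogen control corrects for it.

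A true melanoma advantage is plausible given its high mutation burden. To establish it, compare cancers within each target type, keeping interferon-treated and untreated lines separate. You should have about 34 melanoma lines and 15–22 for each other cancer. Where material allows, also test digests from patients whose lines grow. This measures the target effect directly and gives a comparison that isn't selected for line growth. Analyze CD4+ responses the same way, since similar pooled values could conceal differences.

From the pooled numbers, you could conclude that cultures from all four cancers can contain cells responsive to autologous tumor material. You could not yet conclude that melanoma cultures hold three times the proportion of reactive CD8+ cells, or that CD4+ reactivity is equal. Those claims need to hold with matched target types.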